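"These yeast hardly assimilate formate," you might say, seeing little carbon-13 in their metabolites after three days of feeding. But in non-growing cells with no other energy source, labelling can peak earlier and then recede, probably as starvation releases old carbon. You have treated a pool that is constantly replaced as though it kept a running total. Any such pool can lose the evidence of its past.

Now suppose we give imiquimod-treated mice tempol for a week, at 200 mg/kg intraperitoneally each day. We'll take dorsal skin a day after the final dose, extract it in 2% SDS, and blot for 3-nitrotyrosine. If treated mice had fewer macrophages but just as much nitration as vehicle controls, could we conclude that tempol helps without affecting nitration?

We would again be reading one late sample as a total, when intervening turnover could have wiped out the change. Nitrated protein may be our replaceable pool, refilled by inflammation after tempol clears, although that explanation is untested. The yeast lose a rise, and we would lose a dip, wrongly dismissing an antioxidant action.

In this skin, tempol does reduce 3-nitrotyrosine within 30 minutes, and diseased levels return by 24 hours despite the benefit. So add tempol and vehicle groups collected 30 minutes after injection. Match their time since the last cream application, snap-freeze the skin immediately, and compare drug with vehicle separately at each collection time.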